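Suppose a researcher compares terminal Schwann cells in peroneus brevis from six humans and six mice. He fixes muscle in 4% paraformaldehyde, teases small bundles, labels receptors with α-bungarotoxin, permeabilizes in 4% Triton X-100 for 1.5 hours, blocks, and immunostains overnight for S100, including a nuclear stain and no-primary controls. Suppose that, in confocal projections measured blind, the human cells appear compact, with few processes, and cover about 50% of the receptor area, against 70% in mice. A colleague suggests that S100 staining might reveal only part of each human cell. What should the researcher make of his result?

Let's put a size on the colleague's suggestion. If human cells really covered 70% of the receptors and we saw only 50%, we would be missing nearly 30% of their overlying area, with no comparable loss in mice. What in the preparation could do that?

The detergent is the first candidate. Triton at 4% strips membranes thoroughly, and S100 is a small, soluble protein that would wash out of unfixed cells. But the paraformaldehyde comes first and crosslinks it in place, and both species get the same treatment. We would need markedly poorer fixation of the human tissue, which nothing here suggests. Extraction should also give us faint, patchy cells, whereas these are described as compact.

Next we consider access. Fixation can mask epitopes, and human muscle has more connective tissue, which the small bungarotoxin crosses more easily than an antibody. However, teased bundles, strong permeabilization and overnight incubation all work against that. A serious barrier would show as staining that fades with depth, which he can look for in his existing stacks. The no-primary controls tell us about background, but cannot tell us about completeness.

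Could human cells simply keep S100 out of their processes? It is distributed through the cytoplasm, so we expect it to fill them. The finest edges may fall below detection in either species, but we have no particular reason to expect a large, unstained territory only in humans. The nuclear stain helps to confirm that the compact profiles are cell bodies.

He should take the result as a likely real difference: in these samples, human terminal Schwann cells are more compact and cover less of the endplate, about 50% against 70%. He should report this as S100-labelled coverage in projection. A membrane marker or electron microscopy would be needed to claim that the remaining area has no glial covering at all, but the comparison stands without that claim.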